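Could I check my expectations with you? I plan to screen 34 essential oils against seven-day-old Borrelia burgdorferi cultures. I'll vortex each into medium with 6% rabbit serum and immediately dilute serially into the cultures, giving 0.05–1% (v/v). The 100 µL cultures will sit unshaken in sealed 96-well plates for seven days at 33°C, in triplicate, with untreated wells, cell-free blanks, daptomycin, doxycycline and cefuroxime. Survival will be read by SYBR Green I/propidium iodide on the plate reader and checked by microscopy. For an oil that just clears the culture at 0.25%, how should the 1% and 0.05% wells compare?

The 1% wells should be cleared too, and the 0.05% wells should contain survivors. I'd expect 1% to look much like 0.25%, with the live signal at its floor and only red cells or debris under the microscope. At 0.05%, you should see more green spirochetes and a higher green-to-red ratio, anywhere from partial killing to nearly the untreated value.

My reasoning is that if 0.25% only just does the job, a fifth of that falls well short, while four times as much has nothing more to kill. How much survives at the low end depends on the steepness of that oil's curve, which one endpoint can't tell us.

I do wonder how much oil actually dissolves, since 1% is roughly 9 mg/mL, beyond the water solubility of most essential oil components. Could the top wells get less than you intend? Their dissolved concentration may well be below the nominal one. But to upset your comparison, they would have to deliver less active material than the 0.25% wells, and saturation doesn't do that. Extra oil remains as droplets that replenish the medium, so exposure rises or levels off. You're also vortexing into medium whose serum proteins and lipids help disperse the oil, and diluting straight away, before it has much time to separate. Seven days is ample for diffusion through a few millimetres of unshaken liquid, and the seal limits evaporation. Besides, clearance at 0.25% already tells us that enough of this oil reaches the bacteria.

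So I'd run it as planned and report the concentrations as percent oil added. For this oil, expect clearance at 0.25% and everything above it, with viable cells remaining at 0.05%.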